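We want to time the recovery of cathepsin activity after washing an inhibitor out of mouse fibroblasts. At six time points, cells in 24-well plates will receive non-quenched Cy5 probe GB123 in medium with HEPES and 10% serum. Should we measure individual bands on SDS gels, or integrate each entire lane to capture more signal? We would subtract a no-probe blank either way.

Your blank lacks the whole molecule, although you want to measure only what its warhead does. That arrangement lets the other parts' effects count as specific. Nanodisks that carry a signaling protein to blood progenitors are an example: empty ones can also boost cell numbers, so a buffer control exaggerates the cargo's benefit.

Your carrier is the dye-bearing scaffold. Anything it labels would raise the baseline, suggesting that activity had returned while the enzymes were still blocked.

And it does label something. With serum present, GB123 and its nonreactive amide analog GB125 both give a strong albumin band near 66 kDa, while quenched GB119 gives a weak one. For reasons not established, SDS-PAGE does not remove it.

Measure individual bands, therefore. Include GB125 at the same dose as GB123, plus a sample kept in 50 µM JPM-OEt inhibitor. Follow only the bands at roughly 24–35 kDa that both controls lack or greatly reduce, expressing each relative to never-inhibited cells.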